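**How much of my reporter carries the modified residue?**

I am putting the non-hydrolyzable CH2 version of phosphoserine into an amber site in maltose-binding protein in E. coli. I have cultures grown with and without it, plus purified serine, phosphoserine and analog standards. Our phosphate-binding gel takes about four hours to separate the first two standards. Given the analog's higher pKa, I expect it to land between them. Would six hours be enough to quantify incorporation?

**Best answer:** Go shorter. Despite its pKa, the analog can run well above both other forms, and extended runs blur its band, making you undercount it. Try 8% Phos-tag at 25 mA for 100–120 minutes, and don't worry when serine and phosphoserine stay together. Blot the full resolving gel, find the high band that matches your analog standard and appears only in fed cultures, and report upper / (upper + lower). This pattern hasn't been checked widely, so tune the timing with your standards. If the band smears, cut the time first.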